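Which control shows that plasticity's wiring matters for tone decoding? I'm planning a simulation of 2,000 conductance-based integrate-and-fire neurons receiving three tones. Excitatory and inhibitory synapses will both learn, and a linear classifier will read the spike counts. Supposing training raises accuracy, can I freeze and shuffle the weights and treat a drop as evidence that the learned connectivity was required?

You can't draw that conclusion from a drop. In simulations like yours, with three stimuli, accuracy near ceiling and inputs that strongly favor plasticity, training that strengthens inhibition improves decoding, and freezing and shuffling sends it to chance. Yet a never-trained random network with the same final balance gets nearly all of the improvement. That network is the control you need.

1. Work out excitatory and inhibitory strength before and after training. Each is the mean peak conductance, including the weights, multiplied by the decay time and the absolute difference between resting and reversal potentials. Divide inhibitory by excitatory strength to get g.
2. Draw entirely new weights from the distribution you started with. Don't recycle the learned values.
3. Multiply the inhibitory weights by final g divided by initial g. If g were to triple, you would triple them. Leave plasticity off.
4. Play the same tones to the initial, trained and matched networks. Fit a new classifier for each, score held-out trials, and repeat with several seeds.
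5. Compare the matched network's gain over the initial one with the trained network's gain.

If the matched network gets most of the way, that portion does not require learned connectivity. This won't tell you how the trained network works, or why a shuffled one fails, which is still an open question.

If it falls well short, also match the mean strength of each connection type, along with firing rates, irregularity and synchrony during the tones. Any gap left could be due to the weights' arrangement, their distribution or ongoing plasticity.

Your shuffle can still test whether this particular network depends on its arrangement, provided a frozen, unshuffled copy performs well. For the question you asked, though, build the matched network and base your claim on that comparison.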